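A mouse geneticist would naturally assume that when DNA blotting and sequencing agree, an engineered mutation has cleanly replaced the original. But a large duplication can leave a normal copy next door. Both tests see only short stretches, and the animal's other chromosome explains away the normal sequence. Counting copies exposes what they miss. The general weakness is that one hidden arrangement satisfies both checks.

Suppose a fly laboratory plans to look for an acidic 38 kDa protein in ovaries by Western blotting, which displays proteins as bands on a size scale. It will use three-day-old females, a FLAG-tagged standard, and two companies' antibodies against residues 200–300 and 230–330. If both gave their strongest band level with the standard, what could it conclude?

These confirmations also leave room for a single impostor. Where one alternative explanation survives every test, adding such tests mostly adds confidence. The antibodies share seventy residues, much as the DNA methods share their narrow view, and an abundant, slower protein could be the unnoticed extra copy. The laboratory might then describe a scarce protein as plentiful. Counting won't help here, because the doubt concerns identity.

It could conclude only that it has a candidate. Overlapping antibodies probably can share a strong off-target, and tags can hold a standard back more than their mass implies, so the true band may be a faint one beneath. That evidence is thin and comes mainly from mice, so flies need their own test. Run an untagged standard, add an antibody against the other end, and examine every band in equal loads of normal and verified depleted ovaries. The target should match the untagged standard and fade with all three antibodies.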